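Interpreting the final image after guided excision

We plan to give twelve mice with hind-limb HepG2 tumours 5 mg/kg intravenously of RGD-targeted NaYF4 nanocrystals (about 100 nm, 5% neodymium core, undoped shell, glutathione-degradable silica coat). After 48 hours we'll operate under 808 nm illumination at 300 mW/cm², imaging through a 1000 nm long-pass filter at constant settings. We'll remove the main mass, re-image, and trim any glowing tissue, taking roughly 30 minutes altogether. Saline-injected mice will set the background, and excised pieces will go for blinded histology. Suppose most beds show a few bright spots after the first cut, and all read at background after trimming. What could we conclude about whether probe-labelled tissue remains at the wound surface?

Your final image is compared with earlier images and with saline controls, so the question is whether anything besides tissue removal could bring it down to background.

The final bed has had the most illumination, which would matter with a bleachable dye. Neodymium, however, emits through shielded 4f transitions in an inorganic crystal, further protected here by an undoped shell. Bleaching would have to erase nearly all the signal from bright spots, and 30 minutes at 300 mW/cm² should cause essentially none. Mild warming will change the emission only slightly, and degradation of the silica leaves the emitting core intact.

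The trimmed bed may also be bloodier or wetter than it was at first, and saline controls cannot correct for attenuation of a signal they don't contain. However, 808 nm excitation and emission near 1060 nm pass through thin films of blood and fluid well. Hiding a bright surface spot would take a substantial pool or clot, which you would see and clear. The spots visible after the first cut also show that you can detect small residues in that same wound at those settings.

You could therefore conclude that trimming removed the detectable probe-labelled tissue, and that none remains at the exposed surface above your detection limit. That does not exclude microscopic deposits below the limit, deeper deposits, or tumour that never took up the probe. Histology of the trimmed pieces will tell you whether the spots were tumour, while a claim of tumour-free margins would need histology of the bed itself.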